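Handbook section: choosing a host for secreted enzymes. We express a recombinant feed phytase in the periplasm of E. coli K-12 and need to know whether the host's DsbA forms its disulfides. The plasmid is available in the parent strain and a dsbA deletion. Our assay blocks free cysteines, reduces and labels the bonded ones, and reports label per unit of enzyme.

The usual first choice is two identically shaken flasks. However, some proteins form disulfides without DsbA in air, which can hide their dependence.

1. Inoculate both strains thinly into completely filled, sealed screw-cap tubes, because limiting oxygen slows this background oxidation.
2. Grow an aerated pair alongside, since dependence may differ in air.
3. Transfer samples into ice-cold trichloroacetic acid (10% final) immediately after opening, to preserve free thiols.
4. Divide parent by mutant label per enzyme within each condition. This shows whether oxygen masks dependence for your enzyme, which cannot be assumed.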